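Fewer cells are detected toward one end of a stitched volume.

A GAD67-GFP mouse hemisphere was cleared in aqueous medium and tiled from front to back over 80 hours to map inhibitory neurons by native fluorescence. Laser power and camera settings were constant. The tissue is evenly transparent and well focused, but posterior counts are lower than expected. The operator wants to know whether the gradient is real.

Retake the first tile at unchanged settings. If it has dimmed, suspect GFP bleaching and room-temperature fading. Reducing power addresses only the former.

For subsequent specimens, include 1% (w/w) EDTP (Quadrol) in the index-matching solution, the agarose and the chamber liquid, and equilibrate fully before starting. This boosts GFP and partly protects it. Do not substitute EDTA or ascorbate, or raise the dose, which can change tissue size. Multiday benefit is poorly quantified, so verify it on adjacent slices with and without the additive over 80 hours.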